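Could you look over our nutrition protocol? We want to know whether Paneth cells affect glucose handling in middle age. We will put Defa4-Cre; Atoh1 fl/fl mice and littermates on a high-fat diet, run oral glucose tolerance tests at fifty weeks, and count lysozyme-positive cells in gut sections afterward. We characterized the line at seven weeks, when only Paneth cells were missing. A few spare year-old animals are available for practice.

Recheck the line in those year-old spares before starting. Count ileal cells positive for chromogranin A, MUC2, DCLK1 and lysozyme against age-matched controls, with colon confirming the first three stains.

Your seven-week validation may not hold, because aging mutants lose small intestinal enteroendocrine and goblet cells while the colon keeps them. Losing incretin-producing cells could itself alter glucose tolerance. The evidence is limited and comes from inflamed mice, so stain your final cohort too.

If depletion is broad, report small intestinal secretory deficiency, and reserve Paneth claims for validated young animals.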